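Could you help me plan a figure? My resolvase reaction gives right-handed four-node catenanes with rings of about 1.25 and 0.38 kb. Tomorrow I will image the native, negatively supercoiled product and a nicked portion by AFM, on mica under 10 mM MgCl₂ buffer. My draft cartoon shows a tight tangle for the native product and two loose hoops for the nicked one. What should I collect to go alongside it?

Be ready to swap your drawings. Magnesium-mediated adsorption removes most plectonemes from DNA this small, leaving it underwound but spread out. Your right-handed link favors a positive loop in the big ring. Nicking allows that loop to form and gather the crossings, whereas negative supercoiling fights it.

Collect images of unlinked plasmids, both nicked and supercoiled, in tomorrow's buffer. If few plectonemes persist, expect more tangles among the nicked catenanes. Support comes from only one construct geometry, so tally shapes in both samples, including molecules you cannot trace, before finalizing the cartoon.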